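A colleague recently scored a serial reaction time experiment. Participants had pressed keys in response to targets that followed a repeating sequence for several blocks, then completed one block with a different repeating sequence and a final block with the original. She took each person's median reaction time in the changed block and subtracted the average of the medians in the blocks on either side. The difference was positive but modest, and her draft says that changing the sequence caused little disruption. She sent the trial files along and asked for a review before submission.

This score probably understates the disruption, because both sides of the subtraction are affected. Participants start adjusting to a new sequence within two or three cycles, or repetitions, so later trials pull the transfer median down. They need a similar period to readjust when the original returns, which can push the baseline up. I recommend rescoring as follows.

1. Most importantly, find each participant's median correct reaction time (RT) per cycle, and plot the group curve through the last training, transfer and return blocks.
2. Use an early window chosen before you see that plot. Two cycles' worth of trials is reasonable. If targets depend on the previous two locations, start at trial three.
3. Compute initial cost as median early transfer RT minus median RT in the final training cycles. If training shows rest or warm-up effects, use the matching early window of the last training block as the baseline.
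4. Compute adaptation as the early minus the late transfer median, with equally long windows. Subtract the same difference in the last training block to remove ordinary drift.
5. Score recovery separately, for example as early minus late return RT. Omit the first three return cycles from any drift correction.
6. Report the whole-block cost too. With comparable baselines, its shortfall from the initial cost estimates how much pooling hid. If the transfer curve is flat, prefer the whole-block score for its precision.
7. Check split-half reliability before comparing individuals, since short windows are noisy.

These windows rest on limited eye-movement evidence, and the bias in milliseconds must be estimated from your own data. Word the conclusions cautiously too. Adaptation may mean dropping old predictions rather than learning new ones. Initial cost is not pure sequence knowledge, since a change can slow responses whatever was anticipated. Distinguishing strategies requires recording predictions, such as the last fixation before each target.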